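In middle-aged and older adults without dementia, lower synaptic protein concentrations in cerebrospinal fluid (CSF) go with higher white matter mean diffusivity (MD) on diffusion MRI. These associations weaken when ventricular volume enters the model, and most lose significance. The usual safeguards miss this: the associations appear even when only voxels with fractional anisotropy above 0.25 are kept, and change little after adjustment for white matter volume, Alzheimer's biomarkers or vascular risk. Relying on those safeguards, you could report a link between synapses and white matter that cannot be separated from ventricular enlargement.

One possible explanation is that larger ventricles dilute the proteins while raising measured MD through CSF contamination of voxels. Another is that real neurodegeneration lowers the proteins, damages white matter and enlarges the ventricles, in which case adjustment removes true signal. Neither is established, so report estimates both with and without ventricular volume. This needs only the structural scan.

1. Measure total ventricular volume and intracranial volume.
2. Regress ventricular volume on intracranial volume and keep the standardized residual, V.
3. For each protein and region, regress MD on protein and your usual covariates. Refit with V added, using the same participants.
4. Report both protein coefficients with confidence intervals. Where the unadjusted association is clear, also report the attenuation, 1 − (coefficient with V / coefficient without V).

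Compare the coefficients, not just their significance. If the adjusted interval still excludes zero, report that an association remains after accounting for ventricular size. This does not rule out contamination from CSF outside the ventricles. If the coefficient shrinks and its interval includes zero, say that the association cannot be separated from ventricular enlargement, without calling it an artifact. If the coefficient barely moves but its interval includes zero, report an imprecise estimate. The comparison cannot tell the two explanations apart.

This pattern is known for VGF, NPTX2 and GluA4 in cross-sectional diffusion tensor data from mostly White, highly educated adults, including some with mild cognitive impairment. The exception is that GluA4 stays associated with medial temporal and cerebellar peduncle MD after adjustment. Whether the pattern extends to other proteins, other populations, longitudinal change or free-water-corrected data is not established.

The usual model is right if you only want to predict MD from measured protein in a similar population with the same methods. It also stands if ventricular volume is shown with good precision to be unrelated to the protein given your covariates. Otherwise, before giving a protein–MD association a biological meaning, fit both models and report both.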